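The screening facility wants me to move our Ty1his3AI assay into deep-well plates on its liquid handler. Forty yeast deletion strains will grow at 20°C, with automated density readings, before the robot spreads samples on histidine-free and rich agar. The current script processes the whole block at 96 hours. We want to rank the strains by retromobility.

One endpoint could partly rank growth speed. In wells, as in tubes, cultures reaching early stationary phase may show roughly sixfold lower apparent rates. Back-diluting to synchronize them is no cure, since regrowth erodes His+ frequency with each doubling.

I will seed 5,000 cells/mL and have calibrated density readings trigger each well's harvest near 10⁷ cells/mL, once pilot curves confirm that this is mid-exponential in these blocks. The robot will plate immediately, giving every strain about eleven doublings. Strains with too few colonies get larger volumes, and I will recheck hits at another density.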